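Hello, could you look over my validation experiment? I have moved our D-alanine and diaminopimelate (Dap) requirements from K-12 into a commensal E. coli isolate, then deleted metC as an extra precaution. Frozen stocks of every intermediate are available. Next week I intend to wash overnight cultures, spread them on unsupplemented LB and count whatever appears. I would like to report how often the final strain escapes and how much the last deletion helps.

Plain LB is the natural first choice, but it could flatter both of your answers. Both supplements are wall precursors, and cells that only just cope without them probably lyse unless osmotically supported. Allow for D-alanine escape being around ten times higher with that support, and for the benefit of deleting metC to fade.

First, and most importantly, add a protective medium. Sterilize one bottle containing 75 g/L brain-heart infusion and 20 g/L agar, and another containing 200 g/L sucrose and 10 mM magnesium sulfate. Mix them one to one after autoclaving.

Second, make four versions of this medium and of LB: with both supplements, with D-alanine alone, with Dap alone and with neither. Use 200 µg/mL D-alanine and 50 µg/mL Dap. The single omissions matter because a new background or a metC deletion can raise Dap escape.

Third, wash independent cultures of the final strain and its metC-positive parent. Put each on all eight plate types, diluting for viable counts on the fully supplemented ones.

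Fourth, hold the plates at 37°C until no new colonies emerge. Verify colonies by streaking onto the same selective medium, so that fragile ones get a fair test.

Fifth, express verified escapees per viable cell plated. An empty set gives a 95% upper bound of three over the cells plated, so a claim below 10⁻⁹ takes more than 3 × 10⁹ cells per condition.

Finally, present frequencies and final-to-parent ratios with confidence intervals for each medium, and judge containment by the less favorable medium.

The tenfold guide comes from only a handful of strains, and richer nutrition could explain some of it, so it cannot replace your own counts. Also test persistence where the strain will be used. Rich plates repress metC through their methionine and may conceal a real benefit of removing it.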